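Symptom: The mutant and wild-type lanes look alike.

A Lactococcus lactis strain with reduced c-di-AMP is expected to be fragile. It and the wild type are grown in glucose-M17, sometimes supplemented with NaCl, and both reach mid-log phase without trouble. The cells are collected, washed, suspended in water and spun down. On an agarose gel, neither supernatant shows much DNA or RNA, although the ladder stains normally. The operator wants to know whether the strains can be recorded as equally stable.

The cells were harvested from a protective medium. Growth in glucose-M17, heart infusion or added NaCl can hide this defect, and washing does not undo the protection. Growth conditions probably set the turgor that cells carry into water.

Remedy:

1. Keep glucose-M17 for plates and starters.
2. Dilute both strains 1:100 into broth containing, per liter, 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. **Add no NaCl.** Grow at 30°C, unshaken, to an OD600 near 0.5.
3. Grow separate mutant cultures with 0.05-0.2 M NaCl as rescue controls.
4. Repeat the washes, water exposure and gel.

Expect the mutant to give stronger genomic DNA and rRNA bands than the wild type, and salted growth to weaken them. If all lanes stay empty, examine the washes for early lysis and try another medium. If the mutant needs salt to grow, give both strains the lowest workable concentration.

Support for this remedy is limited and qualitative, so compare media on your own strain, particularly if it is a complete cdaA knockout.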